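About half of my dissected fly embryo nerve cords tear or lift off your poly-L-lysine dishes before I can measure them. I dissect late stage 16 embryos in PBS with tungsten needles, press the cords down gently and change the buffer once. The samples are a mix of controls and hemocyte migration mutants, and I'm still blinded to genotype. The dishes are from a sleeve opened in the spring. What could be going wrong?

My best bet is weak adhesion, which also makes you press hard enough to tear the cords. I'd consider these causes, in order:

1. The coating may have deteriorated since spring. Try an unopened sleeve, or recoat with 0.1 mg/ml poly-L-lysine for 30 to 60 minutes, rinse three times with water and dry.
2. Yolk and debris may be blocking the surface. Dissect in a separate drop, remove any attached body wall, since new cuticle sticks poorly, and place each cord once on an untouched spot.
3. Handling may be pulling cords loose. Skip the buffer change, or exchange half slowly at the edge, keeping them submerged. Settle them with an eyelash, since tungsten cuts easily.
4. The mutant cords may be more fragile, because hemocytes deposit much of the matrix around them.

Compare about ten spare wild-type cords each on old and fresh dishes in one session. Lifting only on old dishes implicates the coating, while failure on both suggests debris or handling. Stay blinded, but log each loss as torn or lifted and compare genotypes afterward, since uneven losses could bias your result. If tears cluster in the mutants, check intact embryos for cords that already look kinked or severed. Hemocytes trapped in the head keep depositing collagen IV there, which may deform the cord before you touch it.

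Photograph each cord before changing the buffer. If losses continue, measure in intact embryos, using a fluorescent cord marker or fixed whole mounts stained with anti-HRP.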